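Radioactive labelling lets chemists trace what a drug becomes in the body. Yet a fragile metabolite can vanish during lengthy plasma preparation, probably by turning into another that keeps the label. Nearly all the radioactivity is recovered, and the profile looks convincing.

Veterinary researchers face a similar difficulty with neutrophils, short-lived white cells. In cattle blood chilled for a working day, many begin to die, and the preparation responds more weakly than a fresh one.

In each case, the measurement includes whatever happened after sampling.

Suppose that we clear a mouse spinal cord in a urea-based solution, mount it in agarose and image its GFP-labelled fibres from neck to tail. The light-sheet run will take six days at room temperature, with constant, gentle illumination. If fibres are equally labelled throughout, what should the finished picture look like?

Its two ends will be recorded nearly a week apart, ample time for an unstable signal to dwindle. Although the processes differ from those in blood, GFP fades on standing and bleaches in light. Expect a dimmer tail end, easily mistaken for sparser wiring.

Plasma and blood can be processed sooner, but a large scan is hard to hurry. Instead, add 1% by weight EDTP (Quadrol) to the index-matching solution, agarose and imaging bath. For unknown reasons, it brightens cleared tissue about 1.4-fold and reduces fading. Protection is partial, and the evidence over days mostly qualitative, so keep the light low and photograph the first field again at the end.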